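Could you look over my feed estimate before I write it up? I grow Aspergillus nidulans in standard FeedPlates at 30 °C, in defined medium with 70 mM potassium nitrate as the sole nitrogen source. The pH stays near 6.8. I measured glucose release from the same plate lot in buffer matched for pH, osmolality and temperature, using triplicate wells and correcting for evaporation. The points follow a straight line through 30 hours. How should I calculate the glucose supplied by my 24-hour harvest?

Your buffer calibration is suitable. A matched buffer overestimates delivery from standard plates about twofold when only the culture medium contains ammonium, at roughly 20 mM or more. Your nitrogen comes entirely from potassium nitrate, which causes no such reduction, and you have already matched pH, osmolality and temperature.

Fit your existing points to m = v × t + m0, with glucose mass m, release rate v and time t. Keep the intercept m0, which represents the initial burst. Set t to 24 hours and report that mass per well.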